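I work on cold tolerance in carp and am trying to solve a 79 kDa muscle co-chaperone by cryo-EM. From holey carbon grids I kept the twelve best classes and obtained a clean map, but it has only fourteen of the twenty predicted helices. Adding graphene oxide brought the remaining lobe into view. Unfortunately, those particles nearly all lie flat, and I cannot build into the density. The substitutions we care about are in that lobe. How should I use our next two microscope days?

Go back to the holey carbon data before using either day. Your best classes represent the commonest particles, which may have been damaged at the air–water interface. A minority could retain the lobe and offer the angles you need. Going straight to tilting would overlook them and weaken an already faint signal.

First, keep the graphene oxide processing separate and compare similar views between preparations, until you can reliably spot the lobe.

Next comes the decisive work. Start from the entire holey carbon stack, including everything you threw away, and exclude the heavily populated classes without the lobe. Run 2D classification on the remainder with a larger class count. Adjust that count and repeat until you stop finding new complete views. Retain any class showing both the lobe and secondary structure, even with few members. Trust this selection over 3D classification, which may distinguish the two forms less accurately.

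Now compare orientation plots. If the rescued particles cover angles missing on graphene oxide, join the two intact sets, delete duplicates and refine them together.

If those angles are still thinly covered, spend your days on more untilted, unsupported imaging. Divide the particles needed by your intact yield per micrograph. For example, needing 60,000 at 15 per micrograph means 4,000 micrographs. Aim for the thinnest ice that holds protein. Holey gold offers more consistent usable area, but do not expect a higher intact fraction.

Inspect angular coverage and directional resolution, and count helices against the predicted twenty. If merging weakens the lobe, tighten your selection.

The evidence for this route is slim, so let your own yield guide you. Also bear in mind that graphene oxide could be stabilizing a naturally disordered lobe.

Should intact classes be absent or merely lie flat again, record a small set at 30–35°. Tilting can help at this mass, but continue only if you gain detailed new views and a better map.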